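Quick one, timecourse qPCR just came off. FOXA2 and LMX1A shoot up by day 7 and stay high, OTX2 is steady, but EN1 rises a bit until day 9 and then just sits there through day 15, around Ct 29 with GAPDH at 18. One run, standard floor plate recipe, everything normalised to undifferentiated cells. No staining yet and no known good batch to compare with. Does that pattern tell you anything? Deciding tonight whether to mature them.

I'd keep them going, but stain before committing the whole batch. The pattern fits floor plate, with a question mark over caudal midbrain identity. FOXA2, LMX1A and OTX2 also mark the neighbouring subthalamic progenitors, so EN1 is your best predictor of dopamine yield.

The plateau alone isn't worrying. Eleven cycles behind GAPDH is lowish, but without a reference batch it could mean few positive cells, modest expression throughout or an inefficient assay.

- Fix a spare well, or plate some at replating, and stain for EN1, FOXA2 and LMX1A. If most cells are triple positive, carry on. If EN1 is sparse, expect fewer dopamine neurons and restart if purity matters.
- Run your existing cDNA for BARHL1, BARHL2 and PITX2. Strong expression alongside weak PAX8 and CNPY1 suggests they're too rostral.
- Check the EN1 melt curve, if using SYBR, and primer efficiency. Use delta Ct, since fold changes over nearly negative undifferentiated cells are unreliable.

If they prove rostral, compare your current CHIR dose with 0.1 and 0.2 µM more next time, with 100 ng/mL FGF8b from days 9 to 16. Back off if OTX2 falls or HOXA2 appears. If EN1 is sparse and your recipe stops SHH or purmorphamine around days 7 to 9, also test 2 µM purmorphamine through day 16. Early withdrawal may leave EN1 low even with FOXA2 high.

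Freeze a few vials on day 16 and keep the RNA. If these mature well, you have your reference batch.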